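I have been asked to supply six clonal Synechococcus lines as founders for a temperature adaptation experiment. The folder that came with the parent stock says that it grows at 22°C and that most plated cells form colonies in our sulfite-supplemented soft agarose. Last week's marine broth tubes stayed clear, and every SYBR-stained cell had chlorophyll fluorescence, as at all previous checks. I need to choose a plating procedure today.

Is there any reason to avoid ordinary pour plates? They cause trouble when a culture carries heterotrophs, which probably swim through the soft agar and get picked along with the colonies. Diluting those bacteria away can then leave the cyanobacteria without support they need. For such a culture, I would embed live helpers in the agar, spot about one cell per drop onto an overlaid 0.2 µm filter, and dry the spots completely.

This stock, however, is already free of other bacteria. The broth stays clear, and the staining agrees, which covers contaminants that would not grow in broth. There is nothing to swim to my colonies, and the cells evidently plate well unaided. A helper would add work and bring another organism close to a clean stock.

I will pour plate as usual. I will count an exponentially growing culture, mix serial dilutions into our cooled agarose, and incubate at 22°C under its normal light. Then I will pick six well-separated colonies, plus spares, and run the routine purity checks after scale-up.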